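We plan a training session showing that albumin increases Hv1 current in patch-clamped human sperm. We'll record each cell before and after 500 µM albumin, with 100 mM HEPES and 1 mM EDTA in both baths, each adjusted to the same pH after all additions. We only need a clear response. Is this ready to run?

Most people would worry that albumin changes the pH, but your final adjustment covers that. The subtler issue is an ingredient in the reference solution that acts in the same direction as the stimulus. Such an ingredient can erase a response if it uses up most of the available range. In HEK293T cells, chelator shifts Hv1 activation by about −40 mV, which is probably why albumin then adds nothing.

You are recording from human sperm, however. There EDTA shifts activation by only about −10 mV, against roughly −50 mV for albumin, and albumin still works with EDTA present.

Go ahead with both baths as written. Apply the same voltage steps before and after addition, and expect a clear increase in current.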